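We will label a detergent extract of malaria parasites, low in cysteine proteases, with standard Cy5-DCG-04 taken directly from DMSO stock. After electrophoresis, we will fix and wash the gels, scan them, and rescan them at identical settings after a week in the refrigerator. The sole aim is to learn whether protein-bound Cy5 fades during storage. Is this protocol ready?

**Review:** A cell-entry reagent used in an extract gives me pause, since it may escape its normal processing and label unintended proteins. This probe is an ethyl ester, which probably lowers its selectivity, and most bands may well be nonspecific. For identifying proteases, I would request hydrolysis in 10 mM NaOH and 10% DMSO for an hour.

Such background misleads only when a band is taken as evidence of an enzyme. Here each band is compared with itself, and a bystander carries the same dye as a protease. Proceed with the probe straight from stock, and report each band's second reading as a fraction of its first.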